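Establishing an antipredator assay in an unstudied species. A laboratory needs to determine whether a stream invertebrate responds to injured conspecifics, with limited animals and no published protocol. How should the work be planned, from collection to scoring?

Start with a small pilot to identify the response, then run a before-and-after assay in which each animal receives both injury cue and control water. This gets the most from few animals. Protocols for amphipods, mayflies or crayfish make useful starting points.

With the necessary permits, collect about 40 similarly sized animals from one site, allowing roughly eight for the pilot, eight as donors and 24 for testing. Transport them cool and aerated, separating injured individuals so the rest are not exposed to cue. Hold them for about a week at stream temperature and natural day length, with food and shelter. Use aerated, dechlorinated water, since stream water may carry predator odors.

In the pilot, establish when they are active, how long they take to settle, and whether they freeze, hide, climb or drift. Film nocturnal species under infrared. Provide a small arena with a refuge, adding gentle current if needed, and check cue spread with dye in an animal-free run. Kill donors quickly without chemical anesthetic, crush several together at about 1 g per 100 mL, filter, keep on ice and use within an hour or two. Try 5 mL per liter of arena water, adjusting tenfold if necessary.

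For the main experiment, allow around 30 minutes of acclimation, then record ten minutes before and ten after adding the stimulus through tubing from behind a screen. Give half the animals cue first and half water first, with two or three days between trials. Rinse and refill each time, and use at least three independent cue batches. If the pilot shows lasting effects, test each animal only once.

Choose one primary measure beforehand, such as time moving, and score videos blind. Compare each animal's change from baseline between treatments, checking for order effects. If nothing happens, check that baseline activity was adequate, then try stronger cue or add predator odor. If they respond, test a crushed unrelated species to learn whether the response is specific to conspecifics.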